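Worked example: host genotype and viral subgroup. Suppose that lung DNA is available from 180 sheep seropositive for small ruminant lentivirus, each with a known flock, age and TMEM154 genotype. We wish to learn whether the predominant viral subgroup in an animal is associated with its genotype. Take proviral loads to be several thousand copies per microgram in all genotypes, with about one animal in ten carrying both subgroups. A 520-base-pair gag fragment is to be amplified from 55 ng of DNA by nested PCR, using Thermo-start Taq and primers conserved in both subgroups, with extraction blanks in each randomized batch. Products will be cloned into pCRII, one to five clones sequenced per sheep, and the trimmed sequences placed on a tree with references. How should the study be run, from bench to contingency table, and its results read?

Let's follow a provirus from the lung into the tube. It is stable DNA, so waiting through extraction and freezing does not change its subgroup. At several thousand copies per microgram, it enters our 55 ng reaction with roughly 150 to 300 others. Once heat activates the polymerase, the conserved primers should find it about equally well whichever subgroup it belongs to.

Could its descendants take over, so that our clones all report one unrepresentative founder? That would matter with only a handful of starting copies, especially if one genotype had lower loads. Here, even if only a fifth amplify, we have dozens of founders in every genotype, and each has many descendants by the transfer to the second round.

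The real bottleneck comes when we pick colonies. In nine sheep out of ten, any clone gives the right subgroup. In the roughly 18 mixed animals, a single clone from a 70:30 mixture picks the minority 30% of the time. That means about five wrong calls among 180, which would slightly weaken an association. Our molecule may also acquire a Taq error or two along the way, far too few to change its subgroup.

So we run the study as planned, keeping amplified products away from PCR setup and repeating batches with positive blanks. We trim off vector and primers, assign clones against the references, and give each sheep one majority call, resolving ties with another clone. We tabulate sheep by genotype and subgroup, apply a chi-square or exact test, and estimate the odds ratio by logistic regression with flock and age, since flockmates share both ancestry and viruses. An association that persists within flocks means that genotype is related to the predominant subgroup among infected sheep, although it does not measure their risk of becoming infected.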